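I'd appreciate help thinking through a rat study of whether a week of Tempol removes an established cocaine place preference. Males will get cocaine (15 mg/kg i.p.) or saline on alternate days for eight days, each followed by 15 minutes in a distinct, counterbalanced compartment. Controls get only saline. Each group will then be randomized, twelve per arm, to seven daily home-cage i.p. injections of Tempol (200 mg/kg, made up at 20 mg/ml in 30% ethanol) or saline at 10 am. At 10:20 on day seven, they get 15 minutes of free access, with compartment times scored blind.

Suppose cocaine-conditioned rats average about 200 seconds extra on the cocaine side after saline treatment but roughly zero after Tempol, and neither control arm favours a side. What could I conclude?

The comparison assumes that the treatment arms differ only in Tempol, but they also differ in vehicle. Delivering 200 mg/kg from a 20 mg/ml solution takes 10 ml/kg. At 30% by volume, that contains 3 ml/kg of ethanol, or about 2.4 g/kg, which the saline arms never receive. Twenty minutes after intraperitoneal injection, blood ethanol would be near its peak, roughly 250–300 mg/dl. Marked ataxia and sedation are expected, and six earlier doses would give only partial tolerance. The week of repeated intoxication and peritoneal irritation is a further unmatched treatment.

The unconditioned Tempol arm does not cancel this error. Those rats have no preference to lose, so they would average zero whether alert or barely moving. Conditioned rats that remain wherever they first settle would also average about zero across counterbalanced compartments, even with their memory intact. Individual records might show few crossings and extreme times on either side.

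Tempol itself is also acting during the test. A dose this large could lower blood pressure or alter exploration enough to hide a preference. Its contribution is less certain than that of ethanol, but correcting the vehicle alone would still leave acute suppression indistinguishable from lasting removal.

The supportable conclusion is only that rats given repeated Tempol plus ethanol expressed no preference 20 minutes after the last dose. Intoxication is the likeliest explanation, and the result would not show that Tempol removed the preference. Tempol is readily water soluble, so it should be made up in saline and compared with an equal volume of saline. Testing should follow a washout of about 48–72 hours, with distance and crossings recorded, and a separate single-dose arm can assess acute effects. Loss of preference in normally moving, drug-free rats would support a lasting effect, and a later retest with cocaine priming would show whether it can return.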